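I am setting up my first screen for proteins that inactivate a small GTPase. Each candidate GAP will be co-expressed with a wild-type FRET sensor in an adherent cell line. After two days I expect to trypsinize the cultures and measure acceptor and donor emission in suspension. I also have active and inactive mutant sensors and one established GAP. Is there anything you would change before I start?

Read the cells while they are still attached. Trypsinizing can by itself drop a wild-type sensor from almost fully active to baseline, so even a strong GAP would look like a negative. Treating all tubes alike does not bring the signal back.

Grow the cells on coated optical plates, with sensor alone, both mutants, your established GAP, an unrelated GAP and a sensor-free blank. At about 48 hours, fix in place with 3.7% formaldehyde for 15 minutes, wash with PBS and read from below. Use live attached wells to confirm that fixation keeps the range.

After blank subtraction, take R as acceptor over donor emission. For sensor alone, (R − R_inactive)/(R_active − R_inactive) should approach one. If it approaches zero, or your established GAP fails, negatives tell you nothing. Compare candidates with sensor alone across at least three transfections.

The drop is known for overexpressed TC10 in HEK293T cells and may not apply to yours, so first compare attached and detached cells with the mutants. If detached cells read low, use them when you screen GEFs.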